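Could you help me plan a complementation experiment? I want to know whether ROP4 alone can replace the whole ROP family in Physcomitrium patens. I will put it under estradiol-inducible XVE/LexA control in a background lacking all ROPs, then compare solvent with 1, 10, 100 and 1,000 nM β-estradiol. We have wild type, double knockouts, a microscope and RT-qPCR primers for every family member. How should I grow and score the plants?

Move most of your doses below 1 nM. Use 0, 0.02, 0.2, 0.4 and 0.9 nM plus 1 µM, alongside wild type on solvent and on 1 µM. Inducible ROP2 can take ROP-null moss from partial polarity to nearly normal growth within 0.02–0.9 nM, because different processes need different total amounts of ROP. Your construct will have its own thresholds, but a series starting at 1 nM could skip them all. Keep the top dose, since some lines need it for maximal induction.

Here is one way to run the experiment.

1. Preculture on 1 nM estradiol to obtain tissue for protoplast isolation.
2. Regenerate the protoplasts on PRMB for two days.
3. Transfer them to BCDA at each dose, adding the estradiol in DMSO after autoclaving.
4. Five days after isolation, score cell shape, cell length and caulonema frequency. Confirm that uninduced colonies return to the null phenotype.
5. Move colonies to ammonium-free BCD at the same doses, and score gametophores four weeks after isolation.
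6. Rank the processes by the lowest dose that restores each. Rely on phenotype, which can separate low doses that RT-qPCR cannot.
7. Measure transcripts at 0.9 nM and 1 µM. Divide transgene abundance by the summed abundance of all ROPs in wild type, and compare the plants with your double knockouts. For reference, ROP2 at about half the family total mimics double knockouts, including their excess caulonemata.

If the low doses give different phenotypes, first try closer spacing around the transitions. If 1 µM adds expression or rescue, titrate between 1 nM and 1 µM. If growth is poor, look at the transcript ratio before adding inducer, because expression may remain below the family total, but a roughly thirtyfold excess also impairs growth. Make no call on whether ROP4 can replace its family until you have compared both ends of the series.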